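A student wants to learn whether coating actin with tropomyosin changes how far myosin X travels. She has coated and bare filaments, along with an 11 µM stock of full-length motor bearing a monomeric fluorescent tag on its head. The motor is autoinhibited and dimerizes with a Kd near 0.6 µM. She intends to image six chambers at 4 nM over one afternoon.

She should use the native motor, keep it concentrated, and dilute a fresh portion immediately before loading each finished chamber.

**Question 1. Only about 1% of chains are dimeric at equilibrium at 4 nM. Why should she expect runs?**

Her sample begins with the stock's composition, roughly 85% dimer, and approaches equilibrium at a pace set by the off-rate. Kd does not fix that rate, and an estimate from a typical on-rate is too loose to predict failure.

**Question 2. Must she add cargo or a leucine zipper?**

No. An active minority is sufficient, and freshly diluted full-length myosin X supplies one despite autoinhibition. A zipper could also alter the movement she wants to measure.

**Question 3. Why not make one dilution for the afternoon?**

Dimers may disappear while it stands, making whichever track she tests last look unfavorable. Their lifetime is unmeasured, so carryover remains a likely explanation only. On bare actin, she should count runs per filament length per minute in unbleached fields at increasing times, compare fresh and aged dilutions, and collect data within the productive interval.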